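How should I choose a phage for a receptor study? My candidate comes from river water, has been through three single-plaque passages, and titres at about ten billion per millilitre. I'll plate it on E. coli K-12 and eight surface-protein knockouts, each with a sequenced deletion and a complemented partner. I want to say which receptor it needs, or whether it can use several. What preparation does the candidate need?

People will warn you about secondary mutations in the knockouts, but your complemented partners cover that.

Look instead at the assumption that repeated isolation has left a single agent. When you remove one requirement at a time from something that is really a mixture, whichever member doesn't need it carries on. The whole then seems more versatile than any of its parts.

Your knockout panel is a host range test. If the tube holds two phages with different receptors, deleting either receptor leaves the other phage able to plaque. You could decide that your phage has alternative receptors, or uses none of the eight, when each member depends strictly on one.

Three passages don't exclude this, since two unrelated phages can persist through them. The reason is unsettled, although clumping and prophages from the propagation host are candidates. The pattern belongs to the stock until you have independent evidence of purity.

Have the working lot sequenced and assembled de novo, and account for every contig with good coverage. Get electron micrographs and see whether the particles fall into size groups, measuring whole tails so that contracted sheaths don't create a false second type. If there are two of each, tape measure genes can suggest which genome goes with which particle: a gene half as long again should go with a tail about half as long again. Try separating the members on different hosts, verify each new stock, and run the knockouts on those.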